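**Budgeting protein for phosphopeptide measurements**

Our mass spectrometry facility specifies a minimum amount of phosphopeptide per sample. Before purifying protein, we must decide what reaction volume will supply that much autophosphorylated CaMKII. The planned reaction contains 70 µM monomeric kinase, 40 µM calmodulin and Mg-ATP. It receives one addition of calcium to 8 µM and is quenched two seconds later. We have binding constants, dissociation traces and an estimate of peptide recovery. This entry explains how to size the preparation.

The volume depends on predicted yield. Calculating fully loaded calmodulin (CaM4) at equilibrium and treating it as the sole activator could leave you with about a hundredth of the phosphopeptide you expected. Ignoring partly loaded calmodulin lowers the prediction severalfold, but that provides no safety margin against the much larger equilibrium overestimate.

1. **Simulate loading over time.** Write mass-action equations for all nine combinations of zero, one or two ions per lobe, free and kinase-bound. This choice dominates the budget, probably because the fast-releasing N-lobe and slow-filling C-lobe are rarely full simultaneously.

2. **Make calcium sum to 8 µM across all species.** Abundant calmodulin drains the free pool and spreads the ions among incomplete molecules.

3. **Balance every binding cycle.** Set Kd(calcium, free calmodulin)/Kd(calcium, bound calmodulin) equal to Kd(kinase, before loading)/Kd(kinase, after loading), as thermodynamics requires. Fit the dissociation traces to allocate the ratio between on and off rates.

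4. **Generate product through subunit pairing.** Use about 1 per second for phosphorylation with CaM4 and 0.05–0.1 per second with one loaded lobe, because partial complexes also contribute.

5. **Inspect free calcium and each state on a plot.** Combined CaM4 species above 2 µM would require more calcium than you added.

6. **Find a plausible yield range.** Sample uncertain parameters and rank their partial rank correlations with the two-second yield to see what needs measuring. Pairing affinity and kinase affinity for calcium-free calmodulin are likely candidates.

7. **Convert the low end into a volume.** Divide the required picomoles by the product of micromolar yield and fractional recovery to obtain microliters. Multiply that volume by each protein's concentration and the number of samples to size the preparation.

8. **Run one pilot before scaling up.** The hundredfold figure compares well-mixed monomer models and has not been confirmed at the bench.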